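A neuroscientist would naturally assume that recorded and simulated navigation cells should be sampled by the same rule. Yet choosing the busiest moments favours the recordings' doughnut-shaped activity pattern, while choosing randomly favours simple simulations. Busy moments probably reflect reliable rhythms in one and noise in the other.

Materials scientists likewise sonicate all their polystyrene nanobeads alike before dosing cells. But a setting that suits plain beads can clump those bearing amine groups, and nobody knows why. In both fields, identical handling creates a difference that seems to belong to the samples.

Now consider a scheduling problem.

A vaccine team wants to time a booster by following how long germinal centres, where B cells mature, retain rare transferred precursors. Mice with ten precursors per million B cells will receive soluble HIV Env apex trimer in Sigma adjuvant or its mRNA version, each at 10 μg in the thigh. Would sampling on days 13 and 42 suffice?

Again, unlike candidates face one treatment that may fit only one of them. The injection site takes the place of the sampling rule or the sonicator, although no mechanism is shared. The protein's curve will lie near zero, inviting the conclusion that its response came and went early, when it hardly began.

Extra dates won't help much. This formulation barely primes rare precursors from muscle, but the same dose works in the abdominal cavity, where it starts a response that lasts to day 42. The team should inject 10 μg intraperitoneally in 200 μL, half of it adjuvant, and sample spleens on days 8, 13 and 42. For the mRNA, and an intramuscular protein group kept as a route control, they should sample inguinal nodes on days 13 and 42.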